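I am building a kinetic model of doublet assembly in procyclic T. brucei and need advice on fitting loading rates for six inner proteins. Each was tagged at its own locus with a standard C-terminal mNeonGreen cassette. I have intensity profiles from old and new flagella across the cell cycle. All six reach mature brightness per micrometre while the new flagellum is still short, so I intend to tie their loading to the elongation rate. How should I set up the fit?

First establish whether the native proteins load during elongation. C-terminal tagging can make a late component appear in growing flagella at full brightness and in the right place. Replacement of the regulatory 3′ untranslated region (UTR) is one possible cause, and disturbed protein contacts are another. Your model could fit beautifully while describing only the fusions. The evidence comes from a single complex, so I cannot predict whether any of your six are affected.

1. Make an N-terminal line for each protein, keeping its own 3′ UTR. This is the most valuable step. Note which UTR every construct replaces, since N-terminal tagging usually changes the 5′ UTR.
2. Stay with mNeonGreen. A slowly maturing fluorophore, such as original mScarlet, can make an early protein seem late at either terminus.
3. Image cells with two flagella, for example those with two kinetoplasts and one nucleus. The posterior flagellum is the new one.
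4. Subtract background and calculate R = (new intensity / new length) / (old intensity / old length) for each cell. Treat barely detectable signals as uninformative.
5. Plot R against new flagellum length, keeping the constructs separate. R near one with both tags supports loading during assembly. R well below one with only the N-terminal tag suggests hidden late loading. Follow up values above one too.
6. Where the tags conflict, examine wild-type cells with an antibody, or by electron microscopy if the protein forms a recognisable structure. A C-terminal fusion that keeps the native 3′ UTR helps distinguish lost regulation from interference by the tag. A related species offers only supporting evidence, because its timing may really differ.
7. Tie loading to elongation for the proteins confirmed as early. Give confirmed late proteins a separate delay, and leave unresolved ones out of the fit.

Until those checks are done, label any fitted rates as properties of the C-terminal fusions.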